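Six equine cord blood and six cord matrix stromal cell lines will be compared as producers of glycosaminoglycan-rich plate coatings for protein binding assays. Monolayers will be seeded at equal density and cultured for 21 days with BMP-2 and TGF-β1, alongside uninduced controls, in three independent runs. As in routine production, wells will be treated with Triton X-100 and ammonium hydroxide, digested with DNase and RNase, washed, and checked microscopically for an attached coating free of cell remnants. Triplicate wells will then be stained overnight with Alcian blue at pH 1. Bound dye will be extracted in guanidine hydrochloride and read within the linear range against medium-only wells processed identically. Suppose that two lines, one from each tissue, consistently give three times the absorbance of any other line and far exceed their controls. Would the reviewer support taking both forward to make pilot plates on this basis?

What I need from this screen is a ranking of the coatings that the lines leave behind. Staining intact cultures could mislead me, because detergent and alkali can strip away glycosaminoglycans, and a productive line might retain very little. Here, though, the wells are stained after the same treatment used in production and are checked for an attached coating. The measurement is therefore made on the material that would actually be supplied.

Could something else be binding the dye? At pH 1, carboxyl groups are largely uncharged, so Alcian blue strongly favours sulfated material. Residual nucleic acids could contribute, but nuclease digestion, washing and microscopy make them an implausible source of a threefold lead. Identically processed medium-only wells account for dye held by plastic or medium deposits. BMP-2 might encourage mineralisation, but calcium phosphate should dissolve during a night in acid. Extraction also averages over patchy deposition, and the readings are within the linear range.

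The two lines may simply have grown to higher numbers over 21 days. That would matter if I were claiming greater synthesis per cell, but a manufacturer needs yield per well from a given seeding density, which is what was compared. Picking the best of twelve tends to exaggerate their advantage somewhat, yet chance is a poor explanation for so large a gap across three independent runs. Their margin over uninduced controls further supports matrix deposition in response to the growth factors.

I cannot tell from dye uptake whether the coatings will bind a particular protein equally well, since that depends on glycosaminoglycan type, sulfation pattern and accessibility. Pilot plates are the natural place to learn this, and having two candidates is useful if their matrices differ. Demanding that characterisation first would delay the very work that provides it.

I am confident that these are the best producers of retained sulfated matrix among the twelve under this process, and I would support taking both forward without additional screening.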